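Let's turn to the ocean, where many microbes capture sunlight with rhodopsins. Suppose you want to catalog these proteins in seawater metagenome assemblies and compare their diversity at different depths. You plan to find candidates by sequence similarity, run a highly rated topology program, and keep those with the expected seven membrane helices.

That last filter could discard real rhodopsins. In human G protein-coupled receptors, some highly rated programs miscount about half of one collection, and rankings can flip between laboratories. Microbial rhodopsins are a different family, so take that as a reason to test. Before trusting one program, run several through your own pipeline on well-characterized rhodopsins, looking for about ninety percent correct with no weak subgroup. For this catalog, we'll use curated annotation where it exists and CCTOP, a consensus guided by experimental evidence, everywhere else.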